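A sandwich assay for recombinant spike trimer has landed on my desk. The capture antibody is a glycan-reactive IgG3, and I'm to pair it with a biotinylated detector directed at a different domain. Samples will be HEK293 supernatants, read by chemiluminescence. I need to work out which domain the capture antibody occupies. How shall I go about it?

Any shortcut here involves excluding regions because a piece containing them doesn't bind. Such exclusions can be false: a construct's limits may influence epitope display or sugar maturation, though that remains conjecture. If S1 were blank, I'd call the N-terminal domain free, and might choose a detector that competes with my capture antibody.

An antibody can be S1-negative and strongly positive on that very domain, even with matched expression hosts. I'll therefore test it and the receptor-binding domain directly, next to S1, S2 and trimer, keeping the IgG3 format.

A hit will be provisional, since the fragment might supply incidental glycans. I'll knock out all its N-linked sites one by one, not overlooking complex glycans, then check the candidates singly and together in the trimer before marking that domain as occupied.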